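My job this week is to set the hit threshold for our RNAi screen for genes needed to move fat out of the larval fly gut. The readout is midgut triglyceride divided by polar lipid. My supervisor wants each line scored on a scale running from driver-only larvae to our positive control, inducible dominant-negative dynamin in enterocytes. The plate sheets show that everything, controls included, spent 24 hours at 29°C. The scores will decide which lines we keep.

I cannot anchor the scale on those dynamin wells. That block loads the gut within 3–6 hours, but the droplets mostly disappear by a day, perhaps because uptake stops too. My denominator, positive minus negative, could be near zero or negative, inflating or inverting every score. I will redo the control at about 6 hours with matched driver-only larvae, checking by Nile red because the window may vary with stage and diet. For a control sharing the screen's long induction, I will use lipophorin depletion, whose retention persists.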